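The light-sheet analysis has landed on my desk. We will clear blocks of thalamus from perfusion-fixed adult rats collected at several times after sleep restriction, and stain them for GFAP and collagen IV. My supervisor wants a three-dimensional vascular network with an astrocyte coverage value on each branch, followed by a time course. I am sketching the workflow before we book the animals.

I can only score branches that appear. Heavily GFAP-wrapped rat vessels often lack collagen IV staining, even in healthy tissue after pepsin, and changing microscopes will not fix that. A collagen network would probably understate coverage.

I will segment an independent vessel label instead, once I know it survives clearing, passes through the wrapped branches and preserves GFAP. Mouse tissue gives me reasons for caution: tomato lectin can skip vessels, and fluorescent gelatin can diminish GFAP area. The bias is unmeasured, so I will compare both masks at each time point.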